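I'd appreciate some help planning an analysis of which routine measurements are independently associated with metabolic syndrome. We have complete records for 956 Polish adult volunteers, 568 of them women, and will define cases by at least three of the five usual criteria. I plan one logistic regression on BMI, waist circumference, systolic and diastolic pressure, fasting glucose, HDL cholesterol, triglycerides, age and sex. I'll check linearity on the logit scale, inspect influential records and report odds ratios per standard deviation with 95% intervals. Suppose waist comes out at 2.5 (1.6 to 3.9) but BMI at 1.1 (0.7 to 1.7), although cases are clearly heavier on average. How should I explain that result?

Each coefficient describes one measurement with the others held fixed. Your BMI term therefore compares heavier and lighter people with the same waist, pressures, glucose and lipids.

Waist and BMI typically correlate at roughly 0.8 to 0.9, so can the model separate them? That overlap roughly doubles their standard errors, but your intervals already include this cost, and with 956 people the waist interval still sits well above 1. Correlation between the two pressures mainly affects their own coefficients.

I would report that each standard deviation of waist is associated with 2.5 times the odds of metabolic syndrome, while BMI shows no clear additional association, although its interval allows a moderate one. Cases are heavier because heavier people tend to have larger waists and worse metabolic measurements, which the model has already counted. Explain too that waist is one of the defining criteria and BMI is not, so this pattern is expected from the definition and does not rank their biological importance. Once the syndrome's components are known, BMI has little left to add.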